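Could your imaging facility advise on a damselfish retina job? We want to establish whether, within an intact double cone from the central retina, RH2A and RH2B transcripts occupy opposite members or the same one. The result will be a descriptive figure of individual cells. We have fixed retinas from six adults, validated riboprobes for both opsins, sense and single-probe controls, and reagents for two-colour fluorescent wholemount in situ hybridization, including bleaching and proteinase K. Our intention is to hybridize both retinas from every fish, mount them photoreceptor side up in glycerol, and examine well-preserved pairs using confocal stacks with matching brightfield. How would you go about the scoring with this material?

Opsin transcripts lie mainly in the myoid and around the nucleus, so the scoring depends on telling two adjoining inner segments apart at that depth. Proteinase K lets the probes in but also loosens tissue, and bleaching can weaken it further. Either could separate partners or strip outer segments. That would matter for an estimate of frequencies, but a description of intact cells can simply leave out damaged pairs, which the matching brightfield will reveal.

The detection chemistry could make one member appear to carry both transcripts. RH2A and RH2B are related, but the probes are validated, so cross-hybridization is an unlikely explanation. Fixation adds autofluorescence, particularly in the mitochondria-rich ellipsoid, and the sense controls will show how much. Bleed-through or carryover between detection steps would appear in the single-probe controls. None of these calls for more material.

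Glycerol reduces brightfield contrast as it clears the tissue, and the coverslip can tilt cones so that one member lies over its partner. In a projection, two separately labelled cells could then look like one containing both colours. Your stacks retain the depth information, and cone inner segments are several micrometres across, large enough to resolve. Mounting photoreceptor side up also puts them close to the objective and presents most pairs in cross-section.

I would go ahead as planned. Choose central pairs in brightfield by their shared flat boundary and continuous outlines, then follow each member through individual optical sections from the ellipsoid towards the nucleus. Score each as RH2A, RH2B, both or neither against controls imaged at the same settings, and classify the pair from those two calls, leaving it unresolved if the signal cannot be assigned to one side. For the figure, show separate channels, the merge, brightfield and an orthogonal view for each arrangement found, and state how many of the six fish showed it.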